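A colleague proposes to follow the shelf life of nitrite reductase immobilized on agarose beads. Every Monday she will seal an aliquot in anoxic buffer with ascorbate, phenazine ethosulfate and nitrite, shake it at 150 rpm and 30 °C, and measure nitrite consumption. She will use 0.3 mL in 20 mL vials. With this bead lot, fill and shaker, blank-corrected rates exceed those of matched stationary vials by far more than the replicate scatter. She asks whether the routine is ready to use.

**Review**

Agitation deserves a second look in this type of assay. With preparations of "Ca. Kuenenia stuttgartiensis", shaking sealed anoxic vials lowers nitrite-reducing activity, even though a larger headspace raises it. Another enzyme might suffer too, so an unfamiliar preparation should stand still until a matched comparison favours shaking.

Her preparation already meets that requirement. The advantage survives blank correction, is well outside the scatter, and applies to the very beads, vials and shaker she will use. Stopping the shaker would sacrifice signal that she will need as the beads age.

The weekly routine should run as follows.

1. Resuspend the stock evenly before taking aliquots, so that each vial receives the same amount of beads.
2. Prepare the anoxic mixture with fresh ascorbate and mediator at her established concentrations. Deteriorating reagents could otherwise be mistaken for deteriorating enzyme.
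3. Set up three reaction vials for each sampling time, along with blanks containing enzyme-free beads. Keep the 0.3 mL fill and the 20 mL vials, since the benefit applies to that arrangement.
4. Add nitrite, seal, and place reactions and blanks together on the same shaker, in the dark, at 150 rpm and 30 °C.
5. Measure nitrite at the start and at two fixed later times, such as two and four hours, to check that consumption is steady.
6. Subtract the loss in the blanks, divide by elapsed time and bead quantity, and express the rate as a percentage of the first week's value.

A different preparation, vial or shaker would call for a fresh comparison with stationary vials, but her plan changes none of these. The routine is approved, and she should shake the beads as proposed.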